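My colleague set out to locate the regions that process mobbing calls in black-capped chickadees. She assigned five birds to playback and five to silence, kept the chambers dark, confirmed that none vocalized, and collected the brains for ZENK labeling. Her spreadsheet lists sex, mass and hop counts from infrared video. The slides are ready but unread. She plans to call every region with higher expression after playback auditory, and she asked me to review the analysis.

The hop counts need to determine who enters the analysis. Mobbing calls may set birds moving, and darkness is no guarantee against it. Movement induces ZENK around the song nuclei and in somatosensory areas without any hearing, so her test could label those regions auditory.

While the slides are still unread, she should have the footage scored blind for hops, steps and wing movements, including the hour before treatment. She should derive a threshold from resting controls and compare only awake birds beneath it. Restless controls must go too, because their own noise activates auditory areas and can shrink a real difference. Movers should be reported and analyzed separately. Induction in cerebellar lobule VI or the anterior striatum of a retained bird warrants rechecking its video.

Five listeners will probably be too few. Retaining five takes about 5/p, where p is the share that qualifies, so losing half means testing ten. Losses of that order are only a rough expectation from zebra finches, and her own footage will give a more relevant estimate. She should add birds accordingly before drawing the map.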